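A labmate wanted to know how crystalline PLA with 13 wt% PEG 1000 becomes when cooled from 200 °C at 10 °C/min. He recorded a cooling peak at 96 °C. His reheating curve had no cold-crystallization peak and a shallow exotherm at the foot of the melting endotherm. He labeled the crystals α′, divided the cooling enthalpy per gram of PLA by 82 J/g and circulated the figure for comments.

The divisor is probably wrong, making the figure about 30% too large in relative terms. The rule that α′ forms below 100 °C belongs to neat PLA, and PEG moves α formation to lower temperatures. The shallow exotherm does show α′ converting to α, but up to roughly ten percentage points of α′ can accumulate during reheating without a visible peak.

He should redo the analysis with α for cooling and α′ for the subsequent gain:

1. Convert both curves to specific heat, subtract the blend's liquid baseline and integrate from the melt. Dividing by the actual PLA fraction gives H(T).
2. Use Δhα = 45.7 + 0.74T − 0.0011T² and Δhα′ = Δhα − 24.8, in J/g with T in °C.
3. Report the maximum of H/Δhα on cooling as Xα. At 96 °C, the divisor is 107 J/g.
4. On reheating, add (H − XαΔhα)/Δhα′ to that fixed Xα, switching to H/Δhα beyond the exotherm.

At 13% PEG these assignments are inferred from calorimetry. He should state them with his calibration and, if possible, collect a diffraction pattern before reheating.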